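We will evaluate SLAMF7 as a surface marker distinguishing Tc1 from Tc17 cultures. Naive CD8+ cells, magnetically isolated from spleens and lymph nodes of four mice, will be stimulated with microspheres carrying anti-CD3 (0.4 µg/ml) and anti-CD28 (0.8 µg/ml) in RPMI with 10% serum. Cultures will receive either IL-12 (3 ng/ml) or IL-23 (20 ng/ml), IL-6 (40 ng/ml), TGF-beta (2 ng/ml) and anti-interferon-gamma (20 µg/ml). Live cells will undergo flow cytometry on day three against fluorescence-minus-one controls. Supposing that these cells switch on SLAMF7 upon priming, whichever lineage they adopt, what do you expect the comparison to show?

I start with what the cytometer detects, which is antibody bound to each live cell. If priming switches on SLAMF7 in either lineage, both cultures have the necessary trigger, since they receive the same anti-CD3 and anti-CD28 stimulation.

Could the Tc17 cocktail suppress activation enough to mimic a lineage difference? TGF-beta can restrain CD8 proliferation and effector differentiation, while IL-12 promotes effector development. But to produce a positive culture and a negative one, the cocktail would have to leave most Tc17 cells unprimed. With costimulation and IL-6 present for three days, I think that is unlikely, as these conditions normally yield activated, dividing blasts. A difference in brightness is more plausible, and comparing CD44-high blasts would help show whether activation contributes.

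I also wonder whether both cultures could look positive without SLAMF7. Blasts are more autofluorescent than resting cells, but a fluorescence-minus-one control for each culture accounts for that. It does not measure nonspecific antibody binding, though this should be small on live, purified CD8 cells with a titrated antibody. Without SLAMF7, I would expect both to sit close to their controls.

On the stated supposition, then, I expect both Tc1 and Tc17 cultures to stain clearly above their controls on day three, probably with overlapping distributions. Tc1 cells may be brighter, so I would record median intensity alongside the percentage positive. SLAMF7 positivity would mark primed cells and would not, by itself, distinguish Tc1 from Tc17.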